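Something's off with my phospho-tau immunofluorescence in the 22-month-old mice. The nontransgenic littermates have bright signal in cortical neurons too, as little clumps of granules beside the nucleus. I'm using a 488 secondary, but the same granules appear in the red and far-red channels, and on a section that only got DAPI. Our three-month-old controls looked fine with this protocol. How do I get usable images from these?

Those granules are almost certainly lipofuscin, the autofluorescent material that accumulates in the lysosomes of aging neurons. Perinuclear clumps that appear in every channel without antibody, and only in old mice, are the classic picture. Quenching usually gives perfectly usable images.

I'd use TrueBlack. After the secondary and final washes, dilute the 20× stock to 1× in 70% ethanol, cover the sections for about 30 seconds, rinse three times in PBS and mount in an aqueous medium. Don't let the sections dry, and keep detergent out of every subsequent step because it strips the quencher. Thick sections may need a little longer. You can often rescue existing slides by soaking off the coverslips in PBS and treating them the same way.

The cheaper alternative is 0.1 to 0.3% Sudan Black B in 70% ethanol, well filtered, for 10 to 20 minutes after staining. It works well with a 488 secondary but adds red and far-red background, so it's less attractive for co-staining. Either treatment can dim real signal. If that becomes limiting, shorten the treatment or try photobleaching sections before staining, under a bright white LED for one to two days in cold PBS with azide. Changing fluorophores alone won't solve this.

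Before committing the cohort, compare quenched and unquenched sections from an old transgenic and a littermate, including no-primary controls. You want the granules gone from the no-primary sections while tau staining persists in the transgenic. Then treat every group identically, including the young mice, and keep the acquisition settings fixed.

If some granules survive, collect an unused channel and use it to mask objects that fluoresce in both, or use spectral unmixing with an unstained old section as the reference. Go carefully with masking, since real phospho-tau can be granular and occupy the same neurons. If you only need tau burden and distribution, DAB staining on adjacent sections avoids autofluorescence altogether.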